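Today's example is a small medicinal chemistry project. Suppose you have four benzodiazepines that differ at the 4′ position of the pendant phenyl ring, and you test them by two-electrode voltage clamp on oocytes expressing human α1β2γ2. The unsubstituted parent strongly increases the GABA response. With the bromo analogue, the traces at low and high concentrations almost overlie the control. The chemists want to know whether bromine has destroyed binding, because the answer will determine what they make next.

You cannot tell them yet. Bromine might have abolished binding or made it silent. It might also have left some potentiation intact while an inhibitory action elsewhere pulls the current back down. With a 4′ halogen, take that third possibility seriously. Competing the analogue against diazepam won't resolve it, since both antagonism and separate inhibition shrink the response.

The decisive move is to block the classical site and see what remains. Record the bromo compound from about 1 to 3000 nM, once alone and once in 3 µM flumazenil. Treat any other flat or inhibitory analogue the same way. For the parent, flumazenil challenges near EC50 and EC80 will do, unless leftover activity calls for the whole range.

At the rig, choose a GABA concentration around EC10 and let the analogue and antagonist arrive first. Demonstrate that diazepam no longer potentiates in flumazenil. Replace oocytes that fail to recover on washing, and run time-matched controls so that you can correct both curves for fading currents.

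Write these down: A equals I(GABA + analogue) over I(GABA), and B equals I(GABA + flumazenil + analogue) over I(GABA + flumazenil). Your question is whether B goes below one. To say yes, you need at least four independent experiments, a concentration-dependent decline, and a plateau whose confidence interval excludes one.

If it does while A stays level, tell the chemists that flumazenil uncovered inhibition despite no net modulation alone, which fits two opposing actions. Two level curves mean no detectable modulation here, and diazepam competition then becomes useful for finding silent binding. Two similarly falling curves mean inhibition independent of the classical site. A rise in A alone assigns potentiation to that site. A rise in both means either another site or competition, which more flumazenil should overcome.

Be modest about the mechanism. The evidence is thin, the second site is unknown, and so are any human consequences. Test your interpretation on receptors without a functional benzodiazepine site, where the inhibition should need no unmasking.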